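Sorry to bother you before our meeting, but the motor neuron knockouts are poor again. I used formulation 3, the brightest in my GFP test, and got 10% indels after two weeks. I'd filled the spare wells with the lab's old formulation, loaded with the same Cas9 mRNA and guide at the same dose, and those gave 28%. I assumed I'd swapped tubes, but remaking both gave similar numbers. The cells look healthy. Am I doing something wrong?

I doubt you're doing anything wrong. You remade both and got the same result, so the old formulation is probably just better for Cas9. GFP mRNA is short and works alone, whereas Cas9 mRNA is over four times longer and needs its guide delivered too, so even a formulation several times brighter can edit worse in the same cells. Brightness can also mislead, because a few very bright cells can outshine modest delivery to most neurons.

Here's what I'd propose at the meeting:

1. Use the old formulation as your baseline, and rank any other candidates by indels, including those that were dimmer with GFP.
2. Recheck your GFP images for the percentage of positive neurons. If formulation 3 reached fewer neurons, or mainly lit up progenitors, that could explain it.
3. If coverage was good, compare size and RiboGreen encapsulation with the Cas9 cargo. Large particles or encapsulation below about 80% would suggest a packaging problem, which a higher lipid to RNA ratio may fix.
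4. On the next plate, try the old formulation at half, usual and double dose, with and without 1 µg/mL ApoE3, since neuronal medium supplies little. Use a chemically modified guide, and give some wells a second dose three days later.

Keep the two week harvest, as indels accumulate slowly in neurons. If editing stays near 28%, try two or three other guides. Including the old formulation was a good control, so bring both runs along.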